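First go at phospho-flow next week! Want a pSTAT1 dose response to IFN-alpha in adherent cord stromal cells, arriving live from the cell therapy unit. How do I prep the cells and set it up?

I'd detach the cells first, stimulate in suspension, then fix and permeabilise with methanol, which keeps the timing precise.

1. Let them recover in culture for a day or two, to 70 to 80% confluence. Ask the unit which medium they use and about any cytokine priming, which could alter the response.
2. Lift with Accutase or brief TrypLE, wash and apply a fixable viability dye in PBS.
3. Rest 200,000 cells per polypropylene tube in medium with 0.5% BSA for one hour at 37°C.
4. Add IFN-alpha at 0, 1, 10, 30, 100, 300, 1,000 and 10,000 IU/ml, in duplicate, for 15 minutes at 37°C. Stagger additions to match timings.
5. Add an equal volume of 4% formaldehyde directly and leave for 10 minutes.
6. Spin, loosen the pellet and add ice-cold 90% methanol while vortexing. Leave for 30 minutes on ice, or overnight at minus 20°C.
7. Wash twice in PBS with BSA, then stain with anti-pSTAT1 Tyr701 for 45 minutes at room temperature. Choose Alexa Fluor 647, as these cells autofluoresce in green.
8. Wash, filter, collect 10,000 live singlets and fit median fluorescence against log dose.

Pilot zero and top dose first, with an unstained tube and PBMCs as a positive control. If only the PBMCs respond, stimulate the stromal cells attached, then detach quickly and fix immediately.

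Therapy units often use human platelet lysate, which can raise resting pSTAT1 in glioblastoma cells and might in yours. If they do and your zero dose looks high, compare with cells grown for two or three passages in 10% FBS.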